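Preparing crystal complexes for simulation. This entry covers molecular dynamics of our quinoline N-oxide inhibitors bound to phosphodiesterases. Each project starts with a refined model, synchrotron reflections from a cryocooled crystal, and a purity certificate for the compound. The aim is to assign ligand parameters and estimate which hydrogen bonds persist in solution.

1. Before assigning parameters, locate the ligand's oxygen in a simulated-annealing omit map, excluding flipped poses. Limited evidence suggests irradiation can move it from nitrogen to carbon, however pure the stock.
2. If it appears displaced, refine N-oxide and 2-quinolone separately and compare local difference peaks, because restraints make either geometry look good.
3. Deposit the supported species, naming the compound added. If the map is ambiguous, retain the N-oxide and say so.
4. Never impose a migrated oxygen's contacts on the simulated inhibitor, because they belong to another molecule.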